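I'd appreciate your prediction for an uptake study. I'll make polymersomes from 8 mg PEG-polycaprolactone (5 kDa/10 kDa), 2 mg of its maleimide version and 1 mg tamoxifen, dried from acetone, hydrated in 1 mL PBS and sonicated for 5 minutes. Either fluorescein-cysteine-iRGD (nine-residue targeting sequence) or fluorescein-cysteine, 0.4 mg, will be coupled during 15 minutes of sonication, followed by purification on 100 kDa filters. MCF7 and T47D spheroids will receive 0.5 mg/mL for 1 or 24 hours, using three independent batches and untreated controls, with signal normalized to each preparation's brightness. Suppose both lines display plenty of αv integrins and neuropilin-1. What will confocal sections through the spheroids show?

Let's start with what the two particles can do. Both have a PEG coat that discourages sticking to cells, so the fluorescein-cysteine version depends mostly on slow, nonspecific uptake. The iRGD version can bind αv integrins and, after proteolytic cleavage, expose a motif that engages neuropilin-1, promoting internalization and transport into tissue. Both lines have the receptors.

Could the peptide change the vesicles enough that we mistake a physical effect for targeting? We have roughly 0.13 µmol of maleimide polymer, so even complete coupling adds only about 0.2 mg of labelled peptide to 10 mg of polymer. It sits at the ends of the PEG chains, while the polycaprolactone that builds the membrane is unchanged, and both preparations get the same sonication. To explain a large uptake difference, we would need substantial aggregation or a major change in size or shape. That is unlikely here, and light scattering on each batch would reveal aggregation or a large size shift.

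We should also ask whether fluorescence reports location fairly. The filters remove free label, and normalization handles unequal labelling. Fluorescein dims in acidic endosomes, and confocal signal fades with depth, so we will undercount internalized and deep particles. Those losses affect both preparations and are unlikely to reverse their ranking, provided we compare similar spheroids at matched depths.

So we should see stronger fluorescence with iRGD polymersomes in both MCF7 and T47D spheroids. At 1 hour it should be mainly at the rim, with a modest advantage over the control. By 24 hours we expect brighter, punctate cellular signal extending several cell layers inward, though not necessarily filling the core. The fluorescein-cysteine particles should remain fainter and mostly peripheral, and untreated spheroids should show only autofluorescence.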